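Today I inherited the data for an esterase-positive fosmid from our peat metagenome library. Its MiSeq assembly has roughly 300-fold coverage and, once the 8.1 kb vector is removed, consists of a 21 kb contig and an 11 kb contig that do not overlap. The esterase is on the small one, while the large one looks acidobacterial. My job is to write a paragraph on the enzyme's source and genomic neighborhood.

I cannot lend the esterase the other contig's taxonomy yet. These could be separately cloned fragments with two backbones between them, collapsed by the assembler and then deleted. The ordinary-looking 32 kb total allows this, since 32 + 16.2 = 48.2 kb fits a lambda head.

I will look in the raw reads for four vector-adjoining ends instead of two. That is only a clue, so I will resolve a restreaked clone by digestion and backbone-spanning long reads. For now, I will describe only the esterase's own contig and leave shared origin open.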